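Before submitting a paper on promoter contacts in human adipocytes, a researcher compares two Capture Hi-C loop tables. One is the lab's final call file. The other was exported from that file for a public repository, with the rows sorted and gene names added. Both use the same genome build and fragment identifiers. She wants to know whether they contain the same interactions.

Both tables descend from a single set of calls, so exact matching is appropriate. Positions wander when sparse replicate libraries are called separately. In that setting, exact agreement depends on the caller, and a tolerance chosen from nearest-call distances, typically 20 kb, recovers matches while sacrificing enhancer resolution. The gain varies between labs and should be checked locally.

Exporting samples no new molecules. Join the tables on bait and other-end identifiers, compare row counts, and list unmatched rows in both directions. Expect complete agreement, and investigate any difference as an export error.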